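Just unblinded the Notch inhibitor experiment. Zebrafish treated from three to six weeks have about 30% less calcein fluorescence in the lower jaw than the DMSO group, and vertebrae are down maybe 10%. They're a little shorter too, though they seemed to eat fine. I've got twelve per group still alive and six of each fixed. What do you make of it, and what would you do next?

It could be a real jaw effect, but first rule out skin. Breeding tubercles form on the jaw from about four weeks, their dead keratinized caps take up calcein, and Notch inhibition reduces them. How much that explains is uncertain, so map them in both groups in reflected light and remeasure with the same areas excluded, or mask the epidermis in confocal stacks.

My other suspicion is general developmental delay, which could also explain the vertebrae. Ossification tracks length closely at this age, and later-forming bone can lag disproportionately. Notch inhibition also disrupts gut differentiation, so eating normally doesn't guarantee normal nutrition.

Plot the masked jaw signal against standard length in both groups, separating labeled area from mean intensity. If treated fish fall on the control line, delay is enough to explain it. If they fall below, suspect a specific effect. Add length-matched younger controls if the sizes barely overlap.

Stain the fixed fish with acid-free Alcian blue and alizarin red to distinguish altered cartilage from reduced mineralization, saving two or three per group for osteoblast markers. Wash out the drug in the survivors, give an alizarin pulse now, and restain with calcein in two weeks to test recovery, again excluding tubercles.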